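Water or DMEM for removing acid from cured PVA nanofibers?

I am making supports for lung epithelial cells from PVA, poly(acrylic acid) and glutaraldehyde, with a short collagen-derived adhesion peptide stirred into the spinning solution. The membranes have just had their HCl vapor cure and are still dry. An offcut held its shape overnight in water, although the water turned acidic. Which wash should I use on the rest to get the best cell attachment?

Best answer: Neither should come first. Lower the dry membranes into 1 M NaOH (corrosive, so protect your eyes and skin) and leave them for 12 hours at room temperature. Then wash with DMEM until its pH stops shifting. The alkali keeps blended peptide in place without an extra conjugation step. Either of your washes, used first, lets it escape, leaving attachment no better than on unmodified PVA. Your offcut shows only that the fibers are stable. Why base works is unknown, so verify retention in your own membranes with a fluorescent version of the peptide.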